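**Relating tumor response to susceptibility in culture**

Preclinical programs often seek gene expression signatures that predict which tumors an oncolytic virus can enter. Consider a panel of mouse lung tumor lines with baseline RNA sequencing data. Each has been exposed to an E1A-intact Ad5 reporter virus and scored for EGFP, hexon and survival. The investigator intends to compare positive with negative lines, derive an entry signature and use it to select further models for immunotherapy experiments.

Classify the lines by newly expressed E1A before deriving any signature. Adenoviral infection in mouse cells can halt after early transcription, so a line negative for reporter, hexon and killing may still express E1A, display more MHC I and CD80, and respond to treatment in animals. Labeling it entry-negative confuses entry with later events, and the resulting signature may reject useful models.

To assign labels, blot lysates collected 24 and 48 hours after infection at 0, 10, 100 and 1,000 PFU per cell. Include permissive human cells and an immediately washed inoculum control. Resolve borderline signals by RT-qPCR with a no-reverse-transcriptase control. Any line with new E1A is positive and remains a candidate. A negative label requires undetectable E1A at the highest dose and a working positive control.

Run the expression comparison on these groups, retaining the original scores to judge suitability for oncolysis or payload work. Evidence that dark lines respond is limited to one line and backbone, so verify each selected model in immunocompetent mice.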